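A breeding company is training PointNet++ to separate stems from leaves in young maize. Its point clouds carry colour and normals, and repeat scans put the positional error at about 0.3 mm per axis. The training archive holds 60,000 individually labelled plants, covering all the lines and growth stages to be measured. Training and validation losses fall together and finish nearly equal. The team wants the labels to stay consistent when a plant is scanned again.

Most people would first add jitter matching the scanner's error, and here that is right. A measured coordinate is x = t + e, where t is the true position and e is the error. Rescanning redraws e, so perturbations of that size teach the required tolerance.

Much larger, shape-destroying jitter can help when a network overfits a few dozen plants, probably by memorising t. With 60,000 plants and matching losses, that problem is absent. Add fresh Gaussian noise with a standard deviation of 0.3 mm to each training coordinate, and check consistency on held-out rescans.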